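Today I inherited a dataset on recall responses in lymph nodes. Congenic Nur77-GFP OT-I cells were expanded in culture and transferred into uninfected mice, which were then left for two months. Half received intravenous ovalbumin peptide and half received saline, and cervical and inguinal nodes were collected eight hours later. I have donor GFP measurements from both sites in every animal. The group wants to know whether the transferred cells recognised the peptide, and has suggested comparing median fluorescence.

Nur77-GFP rises within hours of TCR stimulation and fades over the following days, whereas a division dye keeps a cumulative record. I therefore need to consider what these cells experienced and when. Expanded cells recovered a week after transfer into chronically infected mice can show matching GFP with and without antigen. If that were my dataset, I would want proliferation measured against a parental-strain infection.

My donors were expanded too, but they then sat for two months in uninfected hosts before a single timed stimulus. Any GFP induced in culture is long gone, there is no infection to raise the background, and eight hours falls well within the reporter's useful window. The cells would hardly have begun dividing, so a dye would add nothing.

I will do the analysis as suggested. After gating live CD8 singlets on the congenic marker, I will extract median GFP for each mouse and compare peptide with saline within each node type. If the peptide recipients are consistently brighter, I will report that the transferred cells recognised it.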